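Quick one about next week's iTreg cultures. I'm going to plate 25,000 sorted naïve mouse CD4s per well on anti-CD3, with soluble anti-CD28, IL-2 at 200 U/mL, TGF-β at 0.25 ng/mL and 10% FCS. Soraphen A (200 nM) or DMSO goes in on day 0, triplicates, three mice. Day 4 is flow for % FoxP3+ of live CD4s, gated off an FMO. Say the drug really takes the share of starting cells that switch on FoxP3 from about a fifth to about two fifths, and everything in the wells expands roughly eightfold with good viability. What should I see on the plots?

A percentage can rise just because a drug kills or slows the FoxP3-negative cells, but going from 20% to 40% that way would mean losing over 60% of the negatives, and the wells would hold about half as many cells. With everything expanding eightfold and staying viable, that isn't happening here, so the starting proportions carry through to day 4.

Each well should reach roughly 200,000 cells, with about 40,000 FoxP3+ in DMSO and 80,000 in soraphen A. Allowing for some scatter between wells and mice, your plots should show about 20% of live CD4s above the FMO gate with DMSO and about 40% with the drug.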